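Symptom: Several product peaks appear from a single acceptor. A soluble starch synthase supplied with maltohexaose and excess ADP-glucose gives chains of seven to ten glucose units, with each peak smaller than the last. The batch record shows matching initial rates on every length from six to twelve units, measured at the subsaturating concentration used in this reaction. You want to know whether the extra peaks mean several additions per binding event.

Use the ordinary Poisson comparison. It misleads when reactivity changes with length, as with barley granule-bound synthase near eight glucose units, but your rates match across the acceptor and all its products. No additional acceptors or rate corrections are needed.

Convert the peaks to mole fractions and calculate m, the mean number of glucoses added per chain, including unreacted acceptor. The expected fraction with j additions is exp(−m)m^j/j!. Agreement means that independent single additions explain your peaks. A reproducible excess of long products at low conversion supports processivity over these lengths.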